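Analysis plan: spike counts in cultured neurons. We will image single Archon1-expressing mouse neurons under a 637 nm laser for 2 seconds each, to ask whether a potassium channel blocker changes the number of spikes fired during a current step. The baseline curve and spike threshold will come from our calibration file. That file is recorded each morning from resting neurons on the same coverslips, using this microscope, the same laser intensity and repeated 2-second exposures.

Baseline behavior becomes a concern when an indicator's stability is judged under one set of conditions and assumed under another. For example, Archon1 recordings of mouse cortical slices under wide-field lamp or LED light can fade by more than the evoked response, and it has not been shown that performance in laser-lit cells predicts this.

Our calibration involves no such transfer. It shares its cells, optics, intensity and exposure time with the experiment, so it already describes the baseline we will be working with, including how much it varies between exposures. No further control recordings are needed.

We will average the pixels over each cell body, subtract the camera offset and normalize to the frames preceding the current step. We will remove that morning's baseline curve and count each upward crossing of the calibrated threshold as a spike. The outcome for each neuron will be its count in the blocker minus its count beforehand.

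These differences will be averaged within each culture, and we will report the mean across cultures with its 95% confidence interval.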